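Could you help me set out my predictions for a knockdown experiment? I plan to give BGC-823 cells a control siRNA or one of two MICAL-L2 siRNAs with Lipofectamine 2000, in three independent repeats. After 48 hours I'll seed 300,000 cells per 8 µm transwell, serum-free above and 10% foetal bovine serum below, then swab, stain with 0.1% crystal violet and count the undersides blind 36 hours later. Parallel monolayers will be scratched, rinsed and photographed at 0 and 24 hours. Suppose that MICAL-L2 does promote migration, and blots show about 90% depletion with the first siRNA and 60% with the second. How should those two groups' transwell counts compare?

The final count represents cells that survive transfection, reach a pore, cross it and remain attached through staining. Depletion comes first. The assay runs from 48 to 84 hours after transfection, when knockdown usually persists, although some protein may return towards the end. The groups start with about 10% and 40% of normal MICAL-L2. Whether that remainder is spread evenly or concentrated in poorly transfected cells, the second group retains more migratory capacity.

Cells could next be lost to death or arrested growth, which would resemble slower migration. Reseeding equal numbers of viable cells removes differences accumulated over the first 48 hours, and the serum-free upper chamber initially restrains division. Cells that cross can still divide, but most spend only part of the 36 hours underneath. Producing a twofold difference this way would take roughly complete arrest or substantial death, and nothing given suggests either. A parallel viable count would show any smaller contribution.

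At the membrane, many cells are left behind. Assuming a 24-well insert of 0.33 cm², 300,000 cells form several layers, while the underside holds very roughly 50,000–100,000. Counts would therefore flatten if about a fifth to a third of the input crossed. The control would approach that ceiling first, but erasing the difference between the knockdowns would require even the strongly depleted cells to approach it. Some compression is more likely than that, and confluent undersides would reveal the need for fewer cells or less time. Swabbing and staining then treat all groups alike.

The first siRNA should thus give the lowest transwell count, the second an intermediate count and the control the highest, with scratch closure following the same order. The counts need not be 10% and 40% of control, or differ fourfold, because migration is not proportional to protein abundance and some movement will continue without MICAL-L2.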